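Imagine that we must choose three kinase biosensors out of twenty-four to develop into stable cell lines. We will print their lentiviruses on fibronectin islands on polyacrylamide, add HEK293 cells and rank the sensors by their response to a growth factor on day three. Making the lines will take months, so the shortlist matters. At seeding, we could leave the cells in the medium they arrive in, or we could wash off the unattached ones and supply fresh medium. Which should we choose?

A hasty ranking could credit a poor sensor with its neighbour's response, or mark down a good one whose island includes cells expressing something weaker. We might then spend months developing the wrong construct.

The first option gives us the sounder shortlist. Washing looks like the tidier choice, but on these arrays it increases cross-contamination, whether we do it after attachment or before seeding. Without it, the cells of an island respond largely alike, probably because undisturbed vector mostly stays where it was printed.

So we seed the fresh, unrinsed array at 40% confluence. We let it stand for 30 minutes at room temperature, then carry it to the incubator with its original medium. By day three the established array will tolerate the perfusion needed for our growth factor.

A few cells may still carry the sensor from next door. We therefore remove unusually bright sub-regions, and any with a time course unlike the rest, before averaging each island. Then we rank those averages and take our three candidates from the unwashed arrays.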